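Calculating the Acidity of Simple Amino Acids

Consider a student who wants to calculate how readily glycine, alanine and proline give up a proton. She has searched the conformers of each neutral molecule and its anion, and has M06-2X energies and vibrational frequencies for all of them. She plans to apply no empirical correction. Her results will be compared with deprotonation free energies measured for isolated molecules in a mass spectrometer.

Unfitted aqueous pKa calculations require care because electron density leaks outside the continuum cavity, and there D-PCM with escaped-charge compensation is useful. These molecules, however, are in the gas phase. There is no cavity and nothing to compensate, so the ordinary calculation is right. Use a basis with diffuse functions, add thermal corrections, and evaluate ΔG = G(A⁻) + G(H⁺) − G(HA). At 298 K and 1 atm, take G(H⁺) as −6.28 kcal/mol. Compare the result directly with measurements referred to the same conditions.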